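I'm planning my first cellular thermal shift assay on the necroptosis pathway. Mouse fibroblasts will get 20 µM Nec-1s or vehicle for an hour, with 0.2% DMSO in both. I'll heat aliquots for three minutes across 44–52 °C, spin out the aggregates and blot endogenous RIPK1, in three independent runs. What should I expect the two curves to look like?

People often worry that DMSO alters protein stability, but yours is matched between the arms.

A subtler issue is that you will see binding only if it also protects the protein from heat. Indirect signals can miss real events, as when a vaccine virus infects cultured cells without visibly damaging them and is undercounted. In this pathway, GSK′872 binds purified RIPK3 yet fails to shift it in cells, so RIPK3 binding has to be decided with recombinant protein.

That trouble needs a ligand and target whose binding leaves the cellular curve unmoved. Your pair is Nec-1s and mouse RIPK1, which is known to give a shift. Expect more soluble RIPK1 in treated samples through the melting transition, moving the curve to higher temperatures. Run it as planned.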